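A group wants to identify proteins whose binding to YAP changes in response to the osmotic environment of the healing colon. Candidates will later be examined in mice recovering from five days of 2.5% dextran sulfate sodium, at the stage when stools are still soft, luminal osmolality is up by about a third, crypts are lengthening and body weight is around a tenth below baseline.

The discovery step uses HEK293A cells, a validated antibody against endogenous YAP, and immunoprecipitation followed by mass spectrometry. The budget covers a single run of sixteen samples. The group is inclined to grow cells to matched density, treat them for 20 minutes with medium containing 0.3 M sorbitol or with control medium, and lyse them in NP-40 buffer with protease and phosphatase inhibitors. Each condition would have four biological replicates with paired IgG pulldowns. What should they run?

Culture medium is roughly 300 mOsm/kg, so adding 0.3 M sorbitol approximately doubles its osmolality. The recovering colon shows a rise of only a third, which corresponds to about 0.1 M sorbitol. That difference could change which proteins are found. Doubling osmolality can initially draw out up to half the cell's water, against about a quarter for the milder step, bringing much greater crowding, stress kinase activation and protein condensation. The main risk is a reproducible list of severe-shock interactions that the mice never experience. Crypt cells beneath mucus may see even less than the luminal change, although damaged epithelium makes that uncertain.

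A milder stimulus will probably give fewer and smaller changes, which makes including both doses tempting. With only sixteen samples, however, a third condition would cost either replicates or matched IgG controls. Replicates matter most when effects are modest, and the paired controls are useful because osmotic stress can alter nonspecific sticking to beads. Hits unique to the high dose would also be poor candidates for the animal work.

The other concerns are less serious. HEK293A cells are not colonic, but they contain the core Hippo machinery, and the mice will test tissue relevance. Matching density controls a major influence on YAP. Twenty minutes cannot reproduce days of recovery, but much longer exposure would mix binding changes with altered protein abundance. NP-40 may miss weak or chromatin-bound partners, which limits coverage without invalidating the soluble complexes recovered.

The group should lower the sorbitol to about 0.1 M, adjusted so that measured osmolality is a third above that of the control medium. The 20-minute treatment, lysis conditions and four biological replicates per condition with paired IgG pulldowns should stay as proposed, with candidates ranked by their change relative to recovered YAP.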